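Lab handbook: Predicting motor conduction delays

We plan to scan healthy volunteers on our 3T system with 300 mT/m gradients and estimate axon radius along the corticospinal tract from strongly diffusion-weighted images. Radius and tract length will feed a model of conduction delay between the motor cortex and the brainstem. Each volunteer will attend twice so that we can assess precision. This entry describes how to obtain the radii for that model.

1. Plan for two estimates. In the healthy corticospinal tract, the spherical-mean radius typically exceeds the spherical-variance radius by about 10%, although each repeats within about 5%. The single-cylinder model requires them to match, so rescanning with just one conceals model error.

2. Acquire b₁ = 6 and b₂ = 30 ms/µm² with 120 and 240 directions and Δ/δ = 30/15 ms. Include lower shells, because intracellular parallel diffusivity D∥ must be estimated at b ≤ 6 ms/µm².

3. Fit order-six spherical harmonics with a Rician noise model to limit noise bias.

4. Average the zeroth-order norm M and second-order norm V within coherent, high-signal segments. Single voxels can show gaps from noise alone, and V collapses at crossings.

5. Calculate perpendicular diffusivity both ways, with subscripts denoting shells:

   Mean: D⊥ = ln[(M₁/M₂)√(b₁/b₂)]/(b₂ − b₁)

   Variance: D⊥ = ln[(V₁/V₂)(b₁/b₂)^1.5 × (2b₂D∥ − 3)/(2b₁D∥ − 3)]/(b₂ − b₁)

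   Convert each using r = [(48/7)δ(Δ − δ/3)D₀D⊥]^0.25, with D₀ = 2.5 µm²/ms.

6. Compare the radii with paired tests for an offset and Lin's concordance for agreement along the tract. This step matters most, because it reveals what repeatability cannot.

7. If they differ, process synthetic cylinder signals with our protocol and noise, and recompute the real radii for D∥ = 2.0–2.6 µm²/ms. Missing the known radius, or closing the gap, means the acquisition or fit needs work first. Otherwise, the model is probably inadequate.

8. Keep both values. Spherical variance is more vulnerable to noise bias, and although it cancels somas in simulations, simulated astrocytes and oligodendrocytes enlarge both radii.

9. Where the estimates agree, proceed without claiming that the signal is purely axonal. Where the gap survives, label both as effective MR radii, assign no cause, and run the delay model once with each.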